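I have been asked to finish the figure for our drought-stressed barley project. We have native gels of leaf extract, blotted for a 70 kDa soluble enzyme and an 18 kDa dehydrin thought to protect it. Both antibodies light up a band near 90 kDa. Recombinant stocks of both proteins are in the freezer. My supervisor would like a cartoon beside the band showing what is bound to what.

The sum fits, but dehydrins are disordered. A real complex could run far above 90 kDa, while a dehydrin self-oligomer lands there independently. I'll run each purified protein alone at several dilutions, plus the verified, reconstituted pair, beside the extract, then blot whole lanes. I'll draw contact only if the pair's migration matches and co-immunoprecipitation agrees. If these were membrane proteins, I'd match detergent and lipid, or spike standards into extract, before rejecting anything. Findings on such shifts vary between labs, so I must check on our own gels.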